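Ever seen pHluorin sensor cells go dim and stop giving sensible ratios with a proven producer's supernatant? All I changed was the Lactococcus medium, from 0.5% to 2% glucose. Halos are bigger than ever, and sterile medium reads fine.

This is most likely lactic acid. With 0.5% glucose, a buffered medium such as M17 usually finishes around pH 5.5 to 6, whereas 2% can take it to about 4.5. Such acidic, lactate-rich supernatant can dim pHluorin and erase both excitation peaks, so the ratio stops reporting membrane damage and may mislead either way. Lactic acid can also acidify and kill cells by itself. Sterile medium reads fine because nothing has fermented it, and the bigger halos could reflect more bacteriocin, more acid or both.

Measure the pH of the supernatant and of a scaled-up mixture with sensor buffer in your usual proportions. Then adjust an aliquot to the assay buffer's pH with 1 M NaOH, spin out any precipitate, and run it beside the untreated sample. Include sterile medium brought to the supernatant's pH with lactic acid. If that dims the cells and the adjusted sample behaves, you have your answer. Look at both raw excitation channels, subtracting blanks of each sample without cells. Add a reading at 440 nm, which should fall below the mean of the 400 and 480 nm readings, since even permeabilised cells keep both peaks near pH 6.2. Any well without that trough is invalid, however normal its ratio, so check its pH and retest.

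For routine work, adjust every sample and keep the 440 nm check. Don't rely on stronger buffer, since even 200 mM MES at pH 6.2 can fail to protect the signal in a 1:1 mix. For titres, dilute the adjusted sample in assay buffer, starting around 1:10 and continuing in twofold steps, and run the standards in the same buffer. A good producer should have activity to spare. Adjust just before reading and avoid overshooting, because nisin and many other bacteriocins keep better in acid.

If the signal stays dim at the correct pH, add the supernatant to cells already permeabilised with nisin. A further drop suggests optical interference, which dilution or an ammonium sulfate precipitation should reduce. Going back to 0.5% glucose is also a perfectly good fallback.

Before crediting the extra sugar with a higher titre, repeat the halos with pH-adjusted supernatants from both media.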